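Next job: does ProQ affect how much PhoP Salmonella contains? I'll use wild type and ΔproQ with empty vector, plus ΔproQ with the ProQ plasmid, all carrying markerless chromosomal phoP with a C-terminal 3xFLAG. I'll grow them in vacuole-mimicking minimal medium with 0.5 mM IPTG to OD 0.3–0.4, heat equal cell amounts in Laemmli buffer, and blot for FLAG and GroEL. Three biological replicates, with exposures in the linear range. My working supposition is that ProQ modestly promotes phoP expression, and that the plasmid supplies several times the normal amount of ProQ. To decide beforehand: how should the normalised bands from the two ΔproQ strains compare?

The medium activates PhoQ/PhoP, so PhoP-FLAG should be easy to detect, at roughly 28 kDa. If ProQ modestly promotes expression, deleting it should lower the band without abolishing it, and supplying ProQ should bring it back.

Could the tag distort this? It adjoins PhoP's DNA-binding domain, and PhoP stimulates its own transcription, so reduced activity could change the absolute level and how much feedback amplifies a difference. However, all three strains carry the same allele, and weaker positive feedback would not reverse the direction of ProQ's effect. The tag would have to remove the ProQ dependence itself, and nothing here suggests that. The comparison stands.

Several times the normal ProQ need not give several times the PhoP. An RNA-binding protein's effect levels off as its targets become occupied, so I expect restoration with perhaps some overshoot. Vector and IPTG are shared, leaving ProQ as the relevant difference between the two mutants.

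I'll divide FLAG by GroEL in each lane and set wild type to 1 within each replicate. As a rough illustration of a modest effect, ΔproQ with empty vector might read 0.6 to 0.8, and the complemented strain 1 to 1.5. My prediction is that ΔproQ with the ProQ plasmid gives the stronger normalised band, at or somewhat above wild type, while ΔproQ with empty vector falls modestly below wild type.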